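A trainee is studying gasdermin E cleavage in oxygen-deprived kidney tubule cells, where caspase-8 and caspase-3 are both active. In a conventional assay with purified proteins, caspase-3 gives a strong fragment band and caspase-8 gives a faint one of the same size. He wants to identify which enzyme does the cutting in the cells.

**What should he vary first?** He should compare pH 7.4, 7.0 and 6.5, with and without enzyme, because oxygen-deprived cells can acidify.

**Why might the faint band mislead him?** Caspase-8 cleaves gasdermin E weakly in conventional buffer but appreciably better at pH 6.5. Limited evidence suggests that it bypasses caspase-3 in acidified cells.

**How can he check this in his cells?** He should measure intracellular pH during deprivation, assay at that value and deplete each caspase separately. Both cut at Asp270, so fragment size cannot distinguish them.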